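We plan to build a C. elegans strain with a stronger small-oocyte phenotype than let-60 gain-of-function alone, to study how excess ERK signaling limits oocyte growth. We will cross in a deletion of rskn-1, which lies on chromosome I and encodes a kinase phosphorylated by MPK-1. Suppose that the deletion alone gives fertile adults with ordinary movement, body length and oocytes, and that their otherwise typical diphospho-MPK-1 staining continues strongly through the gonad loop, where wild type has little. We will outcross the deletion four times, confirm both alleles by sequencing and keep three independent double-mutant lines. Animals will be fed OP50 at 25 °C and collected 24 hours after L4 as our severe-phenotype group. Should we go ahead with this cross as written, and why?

The attraction of the cross is that RSKN-1 appears to restrain MPK-1, so removing it from a let-60 gain-of-function animal might increase signaling and shrink oocytes further. However, diphospho-MPK-1 staining reports activation of the kinase, whereas oocyte size depends on what its substrates then do.

The useful comparison is between signal and response in the deletion alone. Staining in the loop rises from little to strong, so germ cells apparently spend longer with active MPK-1 just as they begin to enlarge. Yet their final size is unchanged.

The extra signal might fall below a threshold that activated Ras would help it cross, or the loop might be the wrong place for it to affect growth. Either is possible, but strong staining in a region of oocyte growth gives neither much support. General sickness masking a size change is unlikely, given the normal fertility, movement and body length.

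Alternatively, RSKN-1, as an MPK-1 substrate, may both carry the growth-limiting signal and feed back to dampen the pathway. Its loss would then give more active MPK-1 without smaller oocytes, explaining both observations at once. In that case, the double mutant could stain intensely while having larger oocytes than let-60 alone. This is an inference, since other substrates could carry the growth signal.

The construction itself poses little difficulty, because let-60 is on chromosome IV and assorts independently of rskn-1. But outcrossing, sequencing and independent lines only secure the genotype. All three lines would share any suppression caused by the deletion.

The plan should therefore not go ahead as written, with the double mutant designated in advance as the severe group. Make the cross as an epistasis test instead. Suppression or no enhancement seems more likely than enhancement, although confidence is only moderate. Before assigning any severity label, measure oocyte size at matched gonad positions, blind to genotype, in wild type, both single mutants and the doubles, all at 25 °C and 24 hours after L4.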